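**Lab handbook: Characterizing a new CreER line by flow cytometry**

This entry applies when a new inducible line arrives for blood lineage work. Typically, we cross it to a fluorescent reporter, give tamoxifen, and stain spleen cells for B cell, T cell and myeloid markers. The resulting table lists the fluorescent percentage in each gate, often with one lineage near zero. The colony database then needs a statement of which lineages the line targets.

A recombined cell fluoresces only if its lineage can express the reporter detectably. Before recording a lineage as untargeted, complete these steps.

1. Test the reporter with a driver known to recombine in that lineage, because a gate that stays dark even then cannot demonstrate selectivity.
2. Repeat the original induction with a reporter at another locus, matching dose and timing, because more mice with the same reporter share its blind spots.
3. If either reporter convincingly labels the lineage with the new driver, record it as targeted. With one unvalidated reporter, record only "not detected with this reporter."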